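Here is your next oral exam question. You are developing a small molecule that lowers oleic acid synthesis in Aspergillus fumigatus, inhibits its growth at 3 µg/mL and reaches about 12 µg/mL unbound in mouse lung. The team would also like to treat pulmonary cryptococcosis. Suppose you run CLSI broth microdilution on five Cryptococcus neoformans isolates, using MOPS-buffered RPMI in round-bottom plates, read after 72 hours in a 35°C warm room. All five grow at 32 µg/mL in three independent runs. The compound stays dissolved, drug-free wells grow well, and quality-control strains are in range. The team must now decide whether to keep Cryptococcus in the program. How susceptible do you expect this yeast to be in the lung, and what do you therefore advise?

All five isolates grow at 32 µg/mL, so their MICs are at least 64 on a doubling scale, against about 12 µg/mL unbound in lung. Three runs, a dissolved compound and good controls leave little room for technical error. On those numbers, the straightforward advice would be to drop Cryptococcus.

If that advice later proved mistaken, the cause would have to be something the lung imposes and the plate lacks. Nutrients are an unlikely explanation, because RPMI contains no fatty acids, whereas host lipids could supply oleate and weaken the drug. The step from 35°C to 37°C is small, and warmer membranes generally need less unsaturation. Desaturation requires oxygen, but aerated lung is unlikely to be more limiting than a settled pellet in a static well. Immune cells might help, although I would not expect them to close a gap this large.

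Carbon dioxide is harder to dismiss. A warm room contains ordinary air, with about 0.04% CO2, while lung tissue sits near 5%. MOPS holds the pH without reproducing that exposure. For Cryptococcus, host levels of CO2 are a real stress, and coping with it involves adjusting membrane lipids. A compound that restricts oleic acid could therefore be tolerable in air and damaging when the yeast must remodel its membranes. Every replicate shared the same atmosphere, so their agreement says nothing about this possibility.

The yeast could still have an insensitive target or exclude the compound, and CO2 might fix neither. Reaching a useful MIC would take roughly an eightfold shift or more. That is substantial, but the missing condition bears directly on the process this drug disrupts, so I consider it a realistic way to lose a good indication.

I expect the yeast to be more susceptible in the lung than these plates suggest, and I advise keeping it for one deciding experiment. I would retest the five isolates in air and 5% CO2, at matched pH and with drug-free growth controls in each, and continue only if MICs in CO2 fall below 12 µg/mL. I am moderately confident of the direction, but put the chance of a large enough shift at no better than even.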